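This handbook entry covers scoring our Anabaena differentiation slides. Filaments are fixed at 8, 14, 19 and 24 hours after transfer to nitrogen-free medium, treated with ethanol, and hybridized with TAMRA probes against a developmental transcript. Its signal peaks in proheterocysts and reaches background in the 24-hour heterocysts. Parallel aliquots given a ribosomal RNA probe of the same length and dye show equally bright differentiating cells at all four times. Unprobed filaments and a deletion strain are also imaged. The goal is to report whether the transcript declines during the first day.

Score the series as collected and report a decline. Blank heterocysts are misleading when probes cannot get in, which can happen temporarily around 24 hours, probably because of the newly completed envelope. That situation calls for sampling onward to about 48 hours, when mature cells may label again. Here the ribosomal probe labels the 24-hour heterocysts at full strength, so they are accessible and this question needs no later harvest.

1. Confirm that all images share the same settings, with 561 nm excitation, probe emission at 565–580 nm and pigment emission at 660–700 nm. A change in gain could otherwise pass for a change in abundance.
2. Assign stages from pigment and brightfield images. Proheterocysts have reduced pigment, and mature heterocysts also have thick envelopes. Selecting cells by probe brightness would omit the negatives.
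3. Inspect the deletion strain for off-target labeling. It must lack the probed region, since an insertion downstream can leave the target RNA in place.
4. Correct vegetative cells as probe channel − k × pigment channel, taking k from the probe-to-pigment ratio of unprobed vegetative cells. This removes the pigment's contribution.
5. Compare differentiating cells with unprobed cells of the same stage. Their ratio shifts during development, so the vegetative k would give the wrong background.
6. Tabulate the fraction labeled by class and time, so that a changing mixture of cells does not distort the trend. Treat heterocyst intensities as semiquantitative.
7. State that the transcript falls below detection between 19 and 24 hours. Back this with the usual independent measurement, such as RT-qPCR, because hybridization can miss a few remaining copies.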